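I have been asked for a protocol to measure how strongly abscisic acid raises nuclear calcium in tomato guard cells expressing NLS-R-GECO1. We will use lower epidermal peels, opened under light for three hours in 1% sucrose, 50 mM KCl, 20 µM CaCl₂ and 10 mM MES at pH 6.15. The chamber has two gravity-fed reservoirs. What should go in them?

The first reservoir will supply my only reference, and bathing tissue is a treatment of sorts. If a reference treatment moves the readout the same way as the test, I see only the excess. Antiviral coatings can look useless for this reason, since the bare steel used for comparison can itself sharply cut recoverable virus during long wet contact. Opening buffer could do that to me, brightening the baseline nuclei so that I underreport the hormone response.

Arabidopsis gives me a specific suspect. There, just 20 µM CaCl₂ causes nuclear fluctuations, high potassium notwithstanding, and omitting it quiets them. Tomato may differ, so after opening peels in the complete recipe I will image for 45 minutes with and without calcium, switching only to vehicle. If omission removes background activity, and separate peels still respond to hormone, both reservoirs get buffer without added CaCl₂. The first will supply a five-minute baseline, and the second 20 µM abscisic acid for 45 minutes.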